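A hasty reader might blame a dead enzyme when an RNA editor made from LwaCas13a and the ALKBH5 catalytic domain leaves a methyl mark untouched. Yet the guide may simply sit beside the mark, as other editors allow. This one needs it covered, possibly because the trimmed enzyme grips RNA weakly.

Similarly, a viral dose that looks modest for gene delivery seeds dozens of brain vessel lesions when it carries mutant KRAS into newborn mice, possibly because their vessels are unusually susceptible. Both expectations assume that a new case behaves like the old ones.

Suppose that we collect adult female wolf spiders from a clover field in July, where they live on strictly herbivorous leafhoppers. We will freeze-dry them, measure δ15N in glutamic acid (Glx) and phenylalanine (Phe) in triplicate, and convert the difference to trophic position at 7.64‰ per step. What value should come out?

Like the editor's reach and the viral dose, 7.64‰ is inherited from other systems. Spiders appear to add only about 1.9‰, although the feeding evidence is thin. Clover starts at −8.4‰, leafhoppers bring the difference to −0.76‰, and spiders bring it to about 1.13‰. The standard equation returns 2.25, making a pure carnivore look nearly vegetarian.

To recover the missing 0.75, subtract the spider's enrichment and count its step separately:

TP = 2 + (δ15N_Glx − δ15N_Phe + 8.4 − 1.89)/7.64

Keep 7.64 as the divisor, since the leafhoppers fractionate normally. The same spiders now score 3.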